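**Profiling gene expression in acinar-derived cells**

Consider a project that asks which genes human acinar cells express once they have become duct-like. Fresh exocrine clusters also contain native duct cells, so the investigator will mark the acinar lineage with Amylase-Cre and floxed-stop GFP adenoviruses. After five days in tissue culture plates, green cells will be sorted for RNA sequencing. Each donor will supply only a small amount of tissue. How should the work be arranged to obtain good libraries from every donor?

The material available for sequencing is largely decided on the first night. A sorter can collect only cells that were labelled, and the familiar practice of incubating with virus at 37°C labels fewer of them than overnight exposure at 4°C, when both are followed by warm plating. Deeper sequencing cannot replace the missing cells.

Begin by working out how much tissue to commit. With cold exposure, a little under a third of the cells become GFP-positive. Plan to have about three and a half cells at harvest for each green cell required, and add a margin for losses in dissociation and sorting.

Add both adenoviruses to the fresh clusters, each at a multiplicity of infection of 100. The volume of each stock is 100 times the cell number, divided by the titre. Set aside one portion with reporter alone and another without virus. Hold them all overnight at 4°C.

In the morning, wash the clusters and seed them directly into tissue culture plates. Keep both the full night and the immediate plating, as this is the combination known to work. Culture at 37°C for five days. Cells that remain chilled show almost no GFP, whereas rewarmed cells develop the label and become duct-like.

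On day five, compare the reporter-only culture with the untreated one. Any GFP made without Cre could admit native duct cells to the sorted population, so leak must be resolved first. Then dissociate the labelled cultures, sort live green cells, and extract their RNA.

The reason for the gain is only partly understood. Amylase transcripts and protein collapse over days at 37°C and persist in the cold, suggesting that chilling keeps the promoter available to drive Cre on rewarming. Alternatively, virus may reach cells more easily, given that warm clusters compact into spheres. The protocol is the same in either case: label every donor's clusters overnight at 4°C, and sort after five warm days on plates.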